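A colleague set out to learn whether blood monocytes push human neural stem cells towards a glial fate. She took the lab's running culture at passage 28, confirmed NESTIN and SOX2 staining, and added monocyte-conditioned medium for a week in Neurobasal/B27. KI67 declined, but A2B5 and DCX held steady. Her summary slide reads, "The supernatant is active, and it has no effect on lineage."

The lineage claim is premature. Proliferation can decline even when Neurobasal/B27 conceals differentiation, and long-cultured cells can lose their A2B5 response while keeping NESTIN and SOX2. She should rerun the assay below passage 10 in KnockOut DMEM/F-12 with 2% B27, beside her original medium, using one supernatant batch, matched cell-free controls and a known inducer. Support for these settings is still thin, so her line needs its own check. Flat markers become convincing if they persist in young cells across media where the inducer works.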